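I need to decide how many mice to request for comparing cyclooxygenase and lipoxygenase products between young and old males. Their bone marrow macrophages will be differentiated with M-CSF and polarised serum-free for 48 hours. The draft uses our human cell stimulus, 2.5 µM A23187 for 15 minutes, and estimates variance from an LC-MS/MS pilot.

Before calculating anything, I notice that the estimate rests on a challenge tuned elsewhere. If a challenge barely moves its target, intermediate responses collapse into zeros. Yeast with partly restored chitin can look wholly resistant to the dye calcofluor on rich medium, yet prove sensitive on buffered synthetic medium, possibly because they make more chitin there.

Ionophore could be my rich medium. With minor products undetectable at both ages, I would be estimating instrument noise, and extra mice would not recover the missing difference.

A23187 can be a feeble trigger in these macrophages, whereas sterile-filtered *Staphylococcus aureus*-conditioned medium can give substantially more COX and 5-, 12- and 15-LOX products. The explanation is unproven and other groups' results vary, so I won't assume a fold gain. I'll pilot it at 1% v/v for 3 hours at 37 °C, checking viability and induction over 1% uninoculated broth. If those hold, I'll calculate animal numbers from that variance and reserve the same batch for the experiment.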